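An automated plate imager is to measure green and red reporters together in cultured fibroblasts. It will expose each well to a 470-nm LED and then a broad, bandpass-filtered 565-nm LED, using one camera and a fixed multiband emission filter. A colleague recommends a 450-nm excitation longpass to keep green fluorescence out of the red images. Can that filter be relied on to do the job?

Not by itself. It blocks violet light and is cheap enough to fit, but whether that noticeably improves red images is unproven. The makeup of the signal shows what to measure.

The camera sums everything excited, so

F565 = B + R + G × (d + v).

Here B is background, R is red fluorescence and G is green brightness under 470 nm. The small term d represents direct excitation. The term v represents the peak near 425 nm that such LEDs can leak through a bandpass. Ordinary background subtraction leaves both terms, and the longpass removes only v.

In green-only wells, R is zero. Imaging these and matched unlabeled wells under both LEDs therefore gives

d + v = (F565 − blank565)/(F470 − blank470).

Multiplying this ratio by your experimental G gives the unwanted signal.

Install the longpass and make that measurement at working settings. If the product is appreciable beside R, repeat without the filter. A change beyond transmission loss reveals v, while no such change means investigating d or the blank. If the product is negligible, run the plates without unmixing the red images.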